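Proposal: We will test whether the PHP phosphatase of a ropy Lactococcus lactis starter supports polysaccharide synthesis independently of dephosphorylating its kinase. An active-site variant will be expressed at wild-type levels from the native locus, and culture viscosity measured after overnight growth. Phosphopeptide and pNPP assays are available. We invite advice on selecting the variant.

Review: Overexpression is the customary objection, but your expression levels answer it.

My concern is treating a disabling mutation as absolute, when such changes often only weaken a process. The Y512A chloride channel mutant supposedly has its slow gate held open, yet that gate still shuts, and its closures get attributed to the fast gate. You could similarly credit scaffolding with viscosity that surviving catalysis produced.

In one PHP enzyme, losing a predicted metal-binding histidine abolishes activity in both assays you list, while endpoint dephosphorylation of the kinase stays about normal. Yours may behave likewise. Please include an alanine substitution of the motif III arginine among several candidates, and give each two hours with an equal mass of phosphorylated kinase, at a pH and manganese level optimised for wild type. Select one that leaves phosphotyrosine at the no-enzyme level. Claim a noncatalytic role only if it restores viscosity while the cellular kinase stays hyperphosphorylated.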